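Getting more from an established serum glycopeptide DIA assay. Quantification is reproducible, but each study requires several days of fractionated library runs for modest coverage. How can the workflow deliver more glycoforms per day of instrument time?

The biggest gain is to stop rebuilding the library for each study. Serum glycopeptides vary much more in abundance than in identity, so search all your existing fractionated runs together and build one master library, controlling peptide and glycan FDR at 1% across the combined set. Check that the identified compositions survive export. FragPipe 22's default glyco-N-DIA workflow drops glycans without UniMod identifiers, however many runs you add, so you may need a builder that accepts arbitrary masses. Align retention times using abundant endogenous glycopeptides, and keep digestion, enrichment and collision energies fixed. Each new study then needs only a top-up from its own pool, such as four to six gas-phase fractionated DDA injections, to catch disease-specific forms.

Next, expand coverage computationally. Glycoforms of one peptide share many Y ions and elute close together on C18, with fairly predictable shifts for each sialic acid, so you can infer entries that DDA never selected. GproDIA offers semi-empirical library extension along these lines. Restrict additions to plausible serum compositions, and include some absent ones, such as NeuGc forms for human samples, to estimate false assignments. Require the correct MS1 isotope envelope too, since shared fragments make neighbouring glycoforms easy to confuse.

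For acquisition, concentrate variable windows where your library precursors fall, typically around m/z 950 to 1,650, and keep at least six to eight points across each peak. Trim empty gradient time and overlap loading with washing if your LC permits. On an Astral or a similarly fast instrument, try 2 to 4 m/z windows with a direct glycopeptide search in an engine that computes precursor mass and charge from MS1, such as Byonic. This can deepen coverage and may remove the need for library runs, though glycan assignments and quantification need separate validation. With wider windows, the master library is the safer choice.

If you mainly want additional glycoproteins, dynamic range is probably the limit, and depleting abundant proteins before enrichment should help. That sacrifices IgG, transferrin and other glycoproteins you may care about.

Start by reprocessing one finished study against a master library built without its own fractions. Count glycoforms with QC CVs below 20% per total instrument day. If coverage holds, you can drop routine fractionation without having spent any instrument time on the test.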